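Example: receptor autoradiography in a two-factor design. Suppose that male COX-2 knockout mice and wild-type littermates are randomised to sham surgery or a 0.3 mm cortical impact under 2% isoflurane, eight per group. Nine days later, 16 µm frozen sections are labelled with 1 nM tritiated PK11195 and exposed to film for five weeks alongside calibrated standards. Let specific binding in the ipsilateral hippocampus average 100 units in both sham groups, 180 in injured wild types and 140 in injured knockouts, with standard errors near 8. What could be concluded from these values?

PK11195 binds the translocator protein, TSPO, which increases in activated microglia and macrophages and in some reactive astrocytes. One concern is that lifelong COX-2 loss might alter binding even without injury. Both sham groups average 100, however, and their difference has a standard error of about 11. A baseline deficit of 40 units is therefore implausible, and the factorial comparison subtracts the baseline anyway.

Isoflurane and surgery can themselves affect glia, but the shams share these exposures, and the anaesthetic will have cleared long before day nine. Its effects would have to differ by genotype specifically after impact to explain the pattern, and nothing here suggests that.

The measurement could also be distorted, because tissue lipid absorbs tritium's weak emissions and film can saturate. The same grey-matter region is compared throughout, and a mild impact is unlikely to change its composition enough to create a gap of over 20% between injured groups. The 16 µm sections exceed the effective range of the emissions, making small thickness variations unimportant, while the standards account for film nonlinearity within their range.

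Injury therefore raises binding by 80 units in wild types and 40 in knockouts. The interaction is 40 units with a standard error of about 16, giving a rough 95% interval of 7–73 and p near 0.02. The values support the conclusion that COX-2 deletion attenuates the injury-induced rise in hippocampal TSPO binding at nine days, by about half, although the size is imprecise. This is consistent with reduced glial activation, but does not by itself demonstrate fewer microglia or neuroprotection.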